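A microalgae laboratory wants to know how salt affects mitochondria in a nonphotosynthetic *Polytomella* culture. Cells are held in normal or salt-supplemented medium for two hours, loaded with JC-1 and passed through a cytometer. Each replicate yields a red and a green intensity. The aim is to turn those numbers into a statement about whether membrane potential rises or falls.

Begin with what produces the light. JC-1 is a cation that accumulates in polarized mitochondria, where green monomers form red aggregates. The background-corrected ratio R = red/green therefore depends on potential, but also on dye entry, export and aggregation.

Dividing by untreated cells gives F = R(treated)/R(untreated). This does not cancel anything the treatment itself changes about dye handling, so F above 1 need not mean hyperpolarization.

To connect F to potential, you need a disturbance whose direction is known. Stain cells given the uncoupler CCCP alongside the others, ideally at several concentrations, and calculate their F against a matched vehicle. A value clearly below 1 provisionally supports the usual reading. A value near or above 1 leaves the direction of any salt effect unknown. Flipping the scale is unjustified, because it assumes the dye still follows potential.

CCCP can raise the ratio in *Prototheca wickerhamii*, although the evidence is slight and does not predict what *Polytomella* will do. Let your own control decide, then confirm any direction with a second probe that responds correctly to uncoupling.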